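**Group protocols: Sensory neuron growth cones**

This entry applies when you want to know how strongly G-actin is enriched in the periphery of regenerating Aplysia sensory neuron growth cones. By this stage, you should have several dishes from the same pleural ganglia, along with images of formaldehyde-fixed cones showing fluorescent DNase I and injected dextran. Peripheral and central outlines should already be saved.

1. Extract a living sister dish for 3–5 minutes in osmotically matched stabilizing buffer with 1% Triton X-100, then wash and fix. This leaves pointed ends and mitochondria, whose staining DNase I/dextran mistakes for monomer.
2. Label and photograph it alongside a fixed-first dish, because brightness must be comparable.
3. Express each region's mean DNase I above background as a fraction of its fixed-first value. Ignore dextran, which extraction removes.
4. Compare the fractions. Expect more residual centrally, meaning that peripheral enrichment is probably underestimated, but confirm this, since the evidence is thin.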